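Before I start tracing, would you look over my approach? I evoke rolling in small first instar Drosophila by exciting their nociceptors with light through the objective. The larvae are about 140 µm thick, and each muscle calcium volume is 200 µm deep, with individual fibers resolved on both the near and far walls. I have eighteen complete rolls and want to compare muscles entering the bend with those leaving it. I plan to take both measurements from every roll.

Yes, use all eighteen for both measurements. This trigger causes a sampling problem when the optical section contains only the near side of the animal. Larvae roll toward nociceptive input, so such a section usually captures contraction while relaxation takes place out of sight. Your volumes resolve both walls. Whichever side is contracting, the relaxing side is recorded too, and you need neither additional rolls nor another driver.

Trace length and ΔF/F for identifiable muscles on each wall, using each muscle's own baseline. Count a fiber as active when it brightens and shortens together. To put the rolls on one axis, find the time t0 when the ventral midline of a middle segment is centered, measure the period T to its next centering, and calculate (t − t0)/T.

Take onsets from fibers approaching the bend and relaxation from those emerging, then compare them within each roll as you proposed. Leave a gap wherever crowding in the bend prevents tracking. As a routine check, homologous muscles should activate almost together across segments, and opposite roll directions should mirror each other.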